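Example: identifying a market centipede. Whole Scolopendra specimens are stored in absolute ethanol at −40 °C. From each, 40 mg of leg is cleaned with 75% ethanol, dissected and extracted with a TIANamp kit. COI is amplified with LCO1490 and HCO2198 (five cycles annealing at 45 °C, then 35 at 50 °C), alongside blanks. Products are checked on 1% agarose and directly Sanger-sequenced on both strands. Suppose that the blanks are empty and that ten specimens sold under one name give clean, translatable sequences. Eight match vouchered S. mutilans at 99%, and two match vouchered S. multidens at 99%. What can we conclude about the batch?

COI barcoding relies on tissue dominated by the animal's own amplifiable mitochondrial DNA, and on species differing more than their members do. Market centipedes may carry fungi, storage pests or handlers' DNA, which permissive annealing could amplify. However, cleaned, dissected leg avoids the gut and most surface material, and such contaminants would give mixed traces or matches to other organisms. Carryover between centipedes would have to overwhelm the DNA in 40 mg of tissue to give a clean but wrong sequence, which is implausible, and the empty blanks argue against reagent contamination.

Nuclear copies of COI are another possibility, but clean, translatable reads matching vouchers at 99% give no sign of them. These two species are also separated by far more than the roughly 1% mismatch observed, so a few sequencing errors or ordinary variation could not exchange their identities.

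The batch therefore contains at least two species sold under one name: eight of the tested specimens are S. mutilans and two are S. multidens. If it was sold as S. mutilans, those two are substitutes. Ten specimens give only a rough idea of the proportion in the whole batch, and the sequences cannot show whether the mixing was deliberate.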